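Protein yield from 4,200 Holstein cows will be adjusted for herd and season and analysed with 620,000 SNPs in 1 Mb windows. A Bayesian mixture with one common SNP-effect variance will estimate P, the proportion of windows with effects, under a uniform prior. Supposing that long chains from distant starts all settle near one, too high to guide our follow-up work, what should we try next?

Poor convergence is the usual suspect, but your chains would already agree, so running them longer is unlikely to help. Look instead at having nearly 150 predictors per observation. When every group of predictors offers so many ways to match noise, empty groups can seem useful. That is probably why this model can admit almost every dense window, in every chain alike. You would risk calling the whole genome active when only a tenth of it is.

Don't turn to window-specific variances. They let a tiny variance substitute for exclusion, leaving P near its start. Estimate P on fewer markers and then hold it constant, as follows.

1. Keep the windows, but thin to about 50,000 evenly spaced SNPs.
2. Retain the common variance, and give SNPs in an included window of m markers an inclusion probability of min(1, 10/m).
3. Start chains at 0.04 and 0.4. Distrust estimates that track these or approach one, since recovery is untested on real traits.
4. Fix P at the posterior mean and fit all 620,000 SNPs, using min(1, 2/m) and a recalculated variance prior.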